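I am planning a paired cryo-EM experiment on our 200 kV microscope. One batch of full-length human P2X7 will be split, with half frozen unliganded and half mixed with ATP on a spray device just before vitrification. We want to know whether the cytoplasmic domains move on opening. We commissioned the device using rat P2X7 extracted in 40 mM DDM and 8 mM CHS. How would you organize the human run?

The natural first move is to keep the extraction that worked during commissioning. However, human P2X7 needs more cholesteryl hemisuccinate (CHS) than rat. At 8 mM, both halves could give good extracellular and transmembrane density with little cytoplasmic density to compare, whichever freezing device you use.

Solubilize the batch in 40 mM DDM and 17 mM CHS. A 100 mL extraction takes 2.04 g DDM and 1.034 g CHS Tris salt, sonicated into solution beforehand. Only extraction needs the increase, so use 1 mM DDM with 0.2 mM CHS for affinity purification and 0.5 mM DDM for size exclusion.

Since 17 mM is not an established optimum, classify a short apo dataset in 3D before making the ATP grids. If many particles lack the cytoplasmic domains despite an intact band on a gel, reconsider the CHS level. Judge by the share of complete particles. Bound CHS may be visible in the closed receptor and absent from the open one without anything having gone wrong.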